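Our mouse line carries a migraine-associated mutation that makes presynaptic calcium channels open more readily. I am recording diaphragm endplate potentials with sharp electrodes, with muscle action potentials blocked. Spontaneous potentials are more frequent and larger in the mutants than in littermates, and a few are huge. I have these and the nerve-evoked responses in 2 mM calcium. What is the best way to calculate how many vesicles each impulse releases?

**Best answer:** Get your single-vesicle amplitude, q, from nerve-evoked responses under conditions where most impulses release nothing. At a hyperexcitable terminal, one spontaneous event may represent several vesicles, and a mean mini twice the true q halves your answer. Taking medians or removing the huge events with TTX, calcium-free solution or BAPTA-AM can still leave an inflated value.

1. Measure the mean endplate potential, V, in your usual solution.
2. With no TTX present, reduce calcium until about 80% of stimuli fail. Titrate mutants and littermates independently, because mutants will probably need less. This matters most: at that failure rate, Poisson statistics predict that about nine in ten successes are single vesicles.
3. Stimulate well above nerve threshold, so that failures are failures of release. Give about 500 stimuli to obtain 100 successes, accepting only events at the expected latency.
4. Histogram the amplitudes. The center of the first peak above the failures is q. Averaging the successes would include multiples.
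5. Compute m_low = ln(trials/failures). It describes that calcium level only and is unreliable if failures are few.
6. For your usual solution, compute m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. This is an approximate correction for nonlinear summation. Resting potential and input resistance must be similar in both solutions.

Then reduce calcium again. You should see more failures, fewer large responses and an unmoved first peak. The mean low-calcium response, including failures as zeros, divided by m_low should be near q. A higher value suggests that vesicles are not released independently.

The case for multivesicular minis is indirect and comes from flies, so let your mice decide. A first peak matching littermate minis supports it, while a persistently larger peak suggests bigger quanta. If a genotype's minis match its own first peak, dividing by them is fine.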